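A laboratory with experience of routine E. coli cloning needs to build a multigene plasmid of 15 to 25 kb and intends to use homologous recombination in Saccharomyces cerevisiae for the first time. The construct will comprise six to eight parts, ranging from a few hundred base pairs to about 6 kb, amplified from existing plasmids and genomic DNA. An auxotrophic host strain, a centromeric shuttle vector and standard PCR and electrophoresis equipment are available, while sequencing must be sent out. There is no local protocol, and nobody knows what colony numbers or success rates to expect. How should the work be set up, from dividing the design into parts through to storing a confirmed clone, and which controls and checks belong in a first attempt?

Assemble everything in one transformation, screen in yeast, then recover the plasmid into E. coli. Allow about three weeks.

1. Design unique 50 to 60 bp overlaps through primer tails. Avoid repeated promoters and terminators, which recombine, and fuse the smallest parts to neighbours by PCR.

2. Amplify with a high-fidelity polymerase, treat plasmid-derived products with DpnI, and check sizes. Linearise and gel-purify the vector, avoiding UV.

3. Combine 100 ng of vector with about 0.1 pmol of each part.

4. Transform fresh log-phase cells using lithium acetate, PEG and denatured carrier DNA, with 40 minutes at 42 °C. Plate 10% and 90% on dropout medium for three days at 30 °C.

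5. Include no DNA to test selection, cut vector alone to measure background, and 100 ng of intact vector, which should give thousands of colonies.

6. Expect tens to hundreds of assembly colonies. The correct fraction varies, so screen 12 to 24 by PCR at two junctions, then check every junction in positives.

7. Extract DNA from three positives using Zymolyase or beads, transform DH10B, preferably by electroporation, and grow at 30 °C.

8. Check digests, obtain whole-plasmid sequences, and store both hosts in 20% glycerol at −80 °C.

If assembly fails despite good controls, look for consistently missing junctions. Parts over 3 to 4 kb may have incomplete ends that a gel cannot reveal, so reamplify any suspect part with 20-base primers matching its outermost bases. If that fails, try remaking it with another polymerase, such as PrimeSTAR GXL, and retest. Otherwise, redesign the junction or build two halves first.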